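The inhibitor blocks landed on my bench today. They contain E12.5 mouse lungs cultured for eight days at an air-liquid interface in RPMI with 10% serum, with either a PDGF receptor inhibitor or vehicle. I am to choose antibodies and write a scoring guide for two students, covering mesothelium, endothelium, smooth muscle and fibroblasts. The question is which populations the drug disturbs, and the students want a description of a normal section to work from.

Normal has to mean a vehicle explant on day eight. If I describe an embryonic lung instead, I will promise the students a WT1-positive, ALDH1A2-positive outline that healthy cultures may lack on every surface, including the top. They could then blame the drug, or the dissection, for something culture does by itself. Using the two antibodies together gives me no insurance, since both become unreliable.

For vessels I'll start with EMCN, because KDR can fail while endothelium is still there. ACTA2 or TAGLN should serve for muscle and POSTN for fibroblast matrix, as these keep roughly their in vivo appearance. S100A4 is an option for fibroblasts, provided I don't demand its full embryonic distribution.

Before cutting treated blocks, I'll try all the candidates on vehicle lungs from separate cultures. Uncultured E14.5 sections will go through the same processing and staining. A clean outline there, alongside a poor one in explants, would point to culture. No outline anywhere would send me back to my reagents. Only antibodies that repeatedly pick out the right structures in vehicle lungs will go into the guide.

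My instruction to the students will read: "WT1 or ALDH1A2 may be absent, patchy or in unexpected places. This alone does not indicate injury, poor handling or drug action. Enter mesothelium as not assessable and do not measure coverage." I'll allow scoring only if our controls validate the markers.

Then I'll give both students coded vehicle slides. If they call these abnormal, I must fix the criterion or abandon that stain.

Should mesothelium become our central question, we would need uncultured lungs, a validated independent lineage label, or a time course from day zero to look for a usable window. Support for these expectations is slim and descriptive, so I won't claim that the cells have died or changed identity.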